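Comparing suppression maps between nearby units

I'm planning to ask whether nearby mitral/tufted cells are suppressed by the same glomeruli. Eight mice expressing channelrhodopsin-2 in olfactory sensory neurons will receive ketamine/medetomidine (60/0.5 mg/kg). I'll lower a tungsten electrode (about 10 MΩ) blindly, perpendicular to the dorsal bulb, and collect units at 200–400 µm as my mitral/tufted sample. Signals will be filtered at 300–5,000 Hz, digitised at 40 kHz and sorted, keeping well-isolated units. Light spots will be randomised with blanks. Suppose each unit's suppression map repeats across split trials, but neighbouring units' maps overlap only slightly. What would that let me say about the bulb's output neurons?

Let's start with what our electrode hears. At 200–400 µm we're around the external plexiform and mitral layers, and may enter the granule layer, so could we be counting granule cells? They would have to supply a sizeable share of our units to explain low overlap across pairs. But their somata are tiny, their extracellular spikes are small, and they fire sparsely under anaesthesia. Well-isolated tungsten units with enough background firing to reveal suppression should be overwhelmingly mitral/tufted.

Next, could noise make identical maps look different? Suppression means counting missing spikes, so weak responses can slip below threshold. But that would also spoil agreement between split trials. Our maps repeat, so we can use within-unit agreement as the ceiling against which to judge neighbours.

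We can therefore say that, under this anaesthetic, nearby mitral/tufted cells are suppressed by largely different sets of dorsal glomerular inputs, at the resolution of our light spots. Suppression is selective, and a cell's position alone doesn't specify it, as it would with a shared inhibitory surround. Since neighbours often have different parent glomeruli, we leave open whether that selectivity belongs to individual cells or to their glomeruli, and which interneurons deliver it.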